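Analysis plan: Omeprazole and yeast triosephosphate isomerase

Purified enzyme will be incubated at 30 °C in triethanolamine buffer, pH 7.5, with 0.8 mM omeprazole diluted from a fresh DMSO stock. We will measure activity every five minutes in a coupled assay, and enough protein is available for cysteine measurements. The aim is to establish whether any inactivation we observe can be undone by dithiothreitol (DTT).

Because this drug never encounters acid, we will not assume the gastric disulfide. Unactivated omeprazole can form cysteine adducts that withstand reduction, probably through a carbon-sulfur bond at benzimidazole C2.

Separate aliquots will receive 5 mM DTT at about 75%, 50% and 20% residual activity, alongside a DTT-free reaction. Only rising activity will count as reversal, since quenching free drug produces a plateau. We will also count thiols with Ellman's reagent in SDS before and after 15 minutes of reduction, first centrifuging, desalting and remeasuring protein. If neither measure recovers, we will report a suspected reduction-resistant adduct of unconfirmed structure.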